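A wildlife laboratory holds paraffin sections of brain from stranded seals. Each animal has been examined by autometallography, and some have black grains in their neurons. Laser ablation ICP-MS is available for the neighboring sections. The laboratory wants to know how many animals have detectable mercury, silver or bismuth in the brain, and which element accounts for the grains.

Ablate sections from every seal, whatever its staining. The reason follows from how each signal arises.

Write an element's concentration as T = R + U, where R is reactive inorganic deposit and U is everything else, including organic compounds. Grains develop when R exceeds a small threshold, s. A map becomes positive when R + U exceeds a larger threshold, L.

An unstained section establishes only that R < s. It places no limit on U, so T can still exceed L. Conversely, s < R ≤ T < L gives grains with a blank map. Neither test can therefore select samples for the other.

Score both independently and count all four outcomes. The fraction of misleading negative stains is map-only animals divided by all unstained animals. Measure it, with a binomial interval, because human rates cannot be assumed for seals.

Finally, mapped silver could belong entirely to U while mercury seeds the grains. Under cyanide safety procedures, remove silver from an adjacent section with potassium cyanide and restain. Vanishing grains support silver, and surviving grains suggest mercury or bismuth.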